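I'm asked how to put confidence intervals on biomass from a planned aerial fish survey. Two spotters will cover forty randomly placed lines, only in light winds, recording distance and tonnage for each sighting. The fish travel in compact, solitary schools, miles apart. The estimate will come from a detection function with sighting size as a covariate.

Whitecaps would be most people's worry, but the wind limit covers that.

Intervals are only useful around a sound estimate, so I should ask whether a sighting means the same thing everywhere. Wherever neighbours can be scored as one, counts shrink and sizes swell. With loose patches, spotters may split near ones and lump far ones, and the model then compensates for losses that never occurred. Flat school and biomass totals across distance would call for a strip transect.

But lumping needs neighbours, and splitting needs a divisible patch. These compact, isolated schools offer neither, so ordinary distance sampling applies. I'll fit the detection function as proposed, resample whole transects, refit each time, and take my intervals from those estimates.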